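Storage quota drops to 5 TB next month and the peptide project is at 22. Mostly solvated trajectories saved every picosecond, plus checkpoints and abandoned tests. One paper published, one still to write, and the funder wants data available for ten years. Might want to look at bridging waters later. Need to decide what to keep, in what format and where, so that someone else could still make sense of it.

Keep peptide-only trajectories every 10 ps and solvated ones every 100 ps, as compressed XTC. That should total well under 1 TB and preserve bridging water occupancies. Water lifetimes need finer spacing, so retain a few segments at 1 ps.

Keep inputs, force field files, matching topologies, final checkpoints, scripts and figure data. Drop abandoned tests and intermediate checkpoints.

Deposit the published set in Zenodo (normally 50 GB per record) or your institutional repository, with a DOI, checksums and a README linking runs to figures and software versions. Ask now about tape storage for the unpublished originals.

Before deleting any production data, check the funder accepts reduced trajectories and reproduce one published figure from them.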